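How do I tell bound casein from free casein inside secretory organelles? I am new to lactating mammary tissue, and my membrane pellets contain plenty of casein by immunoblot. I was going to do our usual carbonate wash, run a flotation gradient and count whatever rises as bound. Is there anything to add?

Replace the carbonate. Free luminal protein survives it and can rise with membranes, even if you add saponin, DTT and 1 M KCl.

Saponin (0.1%) extracts more completely in a micelle-dissociating mixture of 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20 and 25 mM HEPES-KOH, pH 7.4. Incubate cold for 30 minutes with protease inhibitors, pellet, wash, then float from beneath 60/40/10% sucrose layers. In rat, β-casein clears while some αs1-casein persists. The evidence is qualitative, so check that your membranes keep calnexin and lose protein disulfide isomerase.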